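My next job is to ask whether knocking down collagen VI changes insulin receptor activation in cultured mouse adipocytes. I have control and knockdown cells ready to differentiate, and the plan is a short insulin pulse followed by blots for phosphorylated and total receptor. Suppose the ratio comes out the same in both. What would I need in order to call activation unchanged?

These bands come from whole cells, but insulin meets only surface receptors. Cultured myotubes lacking another matrix protein, ColQ, have normal total MuSK but about 40% less outside, so normal agrin-induced phospho/total hides higher phosphorylation per surface receptor. That isn't established for adipocytes, so I'll check.

I'll surface-biotinylate unstimulated sister dishes, blot the streptavidin pull-down against a surface loading control, and scale to control cells. If surface/total matches within error, phospho/total suffices. Otherwise, with totals equal, I'll divide phospho/total by the surface level and present all three numbers.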